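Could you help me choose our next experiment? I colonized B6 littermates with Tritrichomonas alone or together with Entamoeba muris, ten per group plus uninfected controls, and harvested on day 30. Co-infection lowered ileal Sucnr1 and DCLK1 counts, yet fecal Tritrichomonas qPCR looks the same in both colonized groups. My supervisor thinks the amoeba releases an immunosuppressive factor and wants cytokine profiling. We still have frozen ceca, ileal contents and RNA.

Thaw the ceca before ordering cytokine panels. Your co-infected mice may simply carry less Tritrichomonas. The cecal population can fall without any change in fecal copies, and it is the cecal population that tracks ileal tuft transcripts.

1. Extract DNA from about 150 mg of each mouse's cecal contents, with bead-beating on either side of a five-minute step at 95°C.
2. Quantify both protists by ribosomal DNA qPCR against amplicon standards, and report copies.
3. Graph Sucnr1 against cecal copies, then against fecal copies.
4. Regress Sucnr1 on cecal burden, group and sex.

Leave the ileal contents frozen, as their qPCR often fails even in colonized animals. A succinate assay would not settle this either, because cecal levels can stay high despite a weaker response.

If co-infected mice sit lower along the same line, write that their weaker response was associated with lower cecal burden. That is a correlation and does not exclude suppression. If they respond less at comparable burdens, your supervisor's experiment becomes worthwhile. Until then, reduced cecal burden is your leading untested explanation.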